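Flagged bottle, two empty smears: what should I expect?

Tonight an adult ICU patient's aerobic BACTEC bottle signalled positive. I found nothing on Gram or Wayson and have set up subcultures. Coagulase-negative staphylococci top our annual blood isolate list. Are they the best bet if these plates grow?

Yeasts, especially Candida albicans, are the better bet. Most such bottles grow nothing, but expect yeasts in roughly half of those that do. Staphylococci are almost always spotted, while yeasts evade both stains so much more often that the usual ranking reverses. Watch the plates for yeasts, and tell the ICU that candidemia remains possible.

That estimate has a narrow evidence base. Check it locally by counting, for each organism group, isolates caught by the initial Gram, caught only by Wayson, and missed twice, then ranking groups by the last count.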